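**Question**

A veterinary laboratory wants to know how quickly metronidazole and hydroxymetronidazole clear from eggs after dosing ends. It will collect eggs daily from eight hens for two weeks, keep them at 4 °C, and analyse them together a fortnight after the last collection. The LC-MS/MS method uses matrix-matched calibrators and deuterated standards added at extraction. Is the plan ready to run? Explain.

**Model answer**

The samples wait for long and unequal periods. Collection does not halt chemistry, so a result can reflect time in storage as well as the state of the animal. Mouse blood, for example, can lose most of its plasma arginine within hours on ice, probably through continuing enzyme activity.

Here every egg waits two to four weeks. Concentrations will read low, the curve may be distorted, and weakly positive eggs may appear clear. Standards added at extraction cannot account for earlier losses.

The plan needs changing, because refrigeration does not preserve these residues. Expect a month at 4 °C to cost around 60% of the parent and 75% of the metabolite. The mechanism is unknown, and these averages are too uncertain to correct the curve. Homogenise each egg on its collection day and freeze single-use aliquots at −20 °C. Analyse within a month of the first collection, the period for which frozen stability is supported.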